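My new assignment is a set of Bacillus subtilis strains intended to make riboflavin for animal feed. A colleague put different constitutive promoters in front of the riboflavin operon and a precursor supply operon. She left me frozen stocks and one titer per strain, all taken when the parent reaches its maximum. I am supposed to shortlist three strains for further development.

I cannot shortlist yet, because new promoters may change when production runs. A low titer could belong to a late starter that finishes highest. Such delays have limited support in Streptomyces, so I must check Bacillus directly.

I will follow riboflavin and dry biomass in triplicate, including the parent, sampling closely during early growth and then every 12 h until each titer plateaus. I will rank strains at their own best harvests. Pairs with a moderate promoter stay in contention, since balance between operons may matter more than strength.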